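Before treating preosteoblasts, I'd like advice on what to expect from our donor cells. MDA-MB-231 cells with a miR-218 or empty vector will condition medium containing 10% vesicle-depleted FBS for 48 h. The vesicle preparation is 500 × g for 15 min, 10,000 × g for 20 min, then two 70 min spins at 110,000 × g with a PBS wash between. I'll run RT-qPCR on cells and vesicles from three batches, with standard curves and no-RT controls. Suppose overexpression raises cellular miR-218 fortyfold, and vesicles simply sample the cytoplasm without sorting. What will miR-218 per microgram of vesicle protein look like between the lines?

A vesicle that forms without sorting captures miRNA in proportion to its cytoplasmic concentration. Dividing by vesicle protein removes differences in how much each line secretes, provided protein per vesicle stays similar. You should therefore see roughly fortyfold more miR-218 per microgram from the overexpressing line, or about 5.3 cycles earlier at near-perfect PCR efficiency.

A 110,000 × g spin can also bring down protein–RNA aggregates, but to change that ratio they would have to contribute very differently between the lines or add a large fixed background. Both preparations share the same depleted serum and spins, and the PBS wash removes much of the soluble carryover. Any miR-218 complexes shed by the cells should also reflect the same fortyfold difference, so co-pelleting is unlikely to shift this comparison much.

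Expect the three batches to scatter around the cellular fold change, with the empty-vector values noisier because they contain fewer copies. Equal protein doses will then expose your preosteoblasts to roughly forty times as much miR-218 from the overexpressing donors.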